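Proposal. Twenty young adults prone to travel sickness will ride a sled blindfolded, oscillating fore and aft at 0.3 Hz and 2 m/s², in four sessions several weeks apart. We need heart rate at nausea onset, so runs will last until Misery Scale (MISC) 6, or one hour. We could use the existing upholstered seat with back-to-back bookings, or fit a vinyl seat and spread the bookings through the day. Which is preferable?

Review. Most readers will ask about habituation, but the weeks between sessions should limit that, and it does not separate your options.

My concern is that the first option depends on a cutoff partway up a scale preventing what lies at the top. When a scale merely orders events, the numerical gap between two of them is no measure of the time available. A slow approach can still finish abruptly.

Your cutoff is mild nausea, with retching at 9 and vomiting at 10. Under this motion, about a quarter of people tested repeatedly retch or vomit within 30 seconds of reaching 6, some after seeming to level off. The reason is unknown and the rate imprecise. Still, a timetable that treats this as a rare accident is likely to lose sessions to a soiled seat.

Take the vinyl and the spaced bookings. Stopping at 6 provides no reliable buffer, and because your measurement requires nausea, you must treat vomiting as an expected event. Expect nearly everyone to reach the cutoff, and about five of your twenty to retch or vomit at some point, with provision for as many as ten. State this in the consent form, put a bag in each rider's hand, and allow cleaning time after every run. Have changes reported immediately, and keep recording after the sled stops so that these episodes are counted.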